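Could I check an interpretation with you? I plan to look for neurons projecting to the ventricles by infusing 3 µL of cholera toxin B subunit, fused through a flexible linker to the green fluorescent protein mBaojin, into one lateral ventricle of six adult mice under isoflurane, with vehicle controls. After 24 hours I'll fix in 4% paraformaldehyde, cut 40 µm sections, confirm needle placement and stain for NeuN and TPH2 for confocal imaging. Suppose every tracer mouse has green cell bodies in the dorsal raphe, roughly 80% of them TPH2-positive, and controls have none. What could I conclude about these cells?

Let's follow the tracer from the needle. We put 3 µL into a ventricular system holding only several microlitres, so it spreads through the third ventricle, aqueduct and fourth ventricle, and some leaves for the subarachnoid space. Much of what stays binds GM1 on the ventricular lining and on exposed axons, including the dense serotonergic plexus that the raphe sends over the ependyma. From there, 24 hours is enough for retrograde transport over a few millimetres.

Could the fluorescent protein redirect it? To label a different population, the fusion would need a new binding preference, whereas added bulk is more likely just to reduce uptake. Some tracer will also be degraded in lysosomes, and some fluorescence lost during fixation. Those losses make us miss cells, but they don't create green raphe somata, and our blank controls argue against autofluorescence.

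Could it reach the cells by another route? Reflux along the needle track could label raphe axons in the overlying tissue, and the dorsal raphe sits just beneath the aqueduct. To explain the whole result, though, we would need a substantial tissue deposit in every mouse or penetration well beyond the ependyma. Avid GM1 binding limits that penetration, while the ventricular plexus is bathed directly. We can check our existing sections for a track deposit or a diffuse halo that labels neighbouring cells indiscriminately. Finally, incomplete antibody penetration would, if anything, lower our TPH2 count.

With clean placements and discrete somatic labelling, we can conclude that these are predominantly serotonergic dorsal raphe neurons with access to the CSF, most likely through axons projecting to the ventricular surface. The 80% describes the labelled population. It doesn't tell us which ventricle each cell reaches, or whether it releases serotonin there.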